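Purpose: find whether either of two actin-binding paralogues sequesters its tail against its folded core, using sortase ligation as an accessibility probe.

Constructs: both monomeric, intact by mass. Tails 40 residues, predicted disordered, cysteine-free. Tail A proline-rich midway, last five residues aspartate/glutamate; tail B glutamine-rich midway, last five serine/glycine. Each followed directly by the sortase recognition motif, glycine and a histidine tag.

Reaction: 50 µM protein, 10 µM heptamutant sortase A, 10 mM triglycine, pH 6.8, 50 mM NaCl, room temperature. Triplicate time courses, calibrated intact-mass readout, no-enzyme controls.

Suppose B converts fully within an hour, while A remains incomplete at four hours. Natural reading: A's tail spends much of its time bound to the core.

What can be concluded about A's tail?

The inference requires that the two recognition motifs would react equally fast if neither tail touched its core, so the question is what else could slow A.

Both proteins are monomeric and intact, which removes oligomerisation and a missing motif as explanations. Calibration deals with unequal ionisation, and the triplicate time courses should establish a gap this large. Triglycine is in 200-fold excess, so reversal should not hold either reaction far from completion. Acidic residues might compete for calcium, but the heptamutant does not need it.

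The tails themselves are less well matched. A's prolines could stiffen the chain, although they lie roughly twenty residues from the motif, too far away to be likely to obstruct the enzyme directly. The last five residues are harder to dismiss. B presents its motif after a neutral, flexible stretch, whereas A presents it immediately after five negative charges. At 50 mM NaCl, electrostatic interactions extend over a little more than a nanometre, enough for that patch to affect how sortase engages the site.

There is also a histidine tag just beyond the motif. At pH 6.8 it will be partly protonated, so A has oppositely charged segments on either side of the sequence that sortase must bind. They could pair transiently and bend the motif into a poorly reactive loop, which B has no comparable means of forming. Neither local effect has been measured here, and their size is uncertain, but either could slow A with its tail entirely free of the core. No-enzyme controls would not reveal them, and raising the salt would be ambiguous because it could also release a tail bound electrostatically to the core.

Separating these explanations requires removing the core while keeping the local sequence. Both tails, with the same motif and tag, should be run as free peptides under the same conditions. If A's lag persists in full, the tail sequence accounts for it. If attaching the core slows A substantially more than it slows B, sequestration gains real support.

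Until that comparison is made, the result would show only that construct A is the poorer sortase substrate under these conditions, and it would not establish that its tail binds the core.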